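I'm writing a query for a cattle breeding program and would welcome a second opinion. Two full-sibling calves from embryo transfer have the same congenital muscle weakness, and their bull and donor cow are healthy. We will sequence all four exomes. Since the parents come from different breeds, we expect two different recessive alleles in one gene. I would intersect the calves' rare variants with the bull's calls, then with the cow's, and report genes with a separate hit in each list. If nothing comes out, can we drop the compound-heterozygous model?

A report saying "no compound heterozygote" could be wrong even with both causal variants sitting correctly in the calves' files. Your intersections treat an allele missing from a parent's list as missing from the parent. Whenever the pipeline overlooks one causal allele in the bull or cow, the gene falls out of one list and therefore out of your report. Human exome analysis has this failure at a splice-region variant in ATG12. It may or may not be frequent in your data, but avoiding it is cheap.

Intersect calf with calf first. Keep every gene containing at least two shared heterozygous variants rarer than 1%, counting splice-region variants and unfamiliar genes. Add the parental genotypes afterward as annotation.

Pay particular attention to a well-supported variant that both calves have and neither parent appears to have. Looking at the bull's and cow's aligned reads there is a reasonable next move and can expose the carrier. Verify transmission with Sanger sequencing, and follow any suspected splicing defect into RNA.

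Keep the compound-heterozygous model, and rewrite the query to start from the calves.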